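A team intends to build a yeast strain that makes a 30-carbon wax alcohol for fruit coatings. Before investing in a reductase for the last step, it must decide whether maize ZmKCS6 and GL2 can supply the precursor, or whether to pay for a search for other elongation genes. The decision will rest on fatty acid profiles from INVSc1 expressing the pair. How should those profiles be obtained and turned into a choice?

Work backward from the product. A reductase adds no carbons, so a 30-carbon alcohol requires a 30-carbon acyl precursor. The evidence for that precursor is 30:0 in the profile, and its amount equals the total very long chain fatty acid multiplied by the fraction that is 30:0.

Both factors arise from a particular culture. With the GAL1 promoter and 48 hours in galactose, this pair about doubles the total, but chains end at 28:0, so the fraction is effectively zero. Twice the total multiplied by zero would send the team shopping for new genes. With the GPD promoter and 72 hours in glucose, the same pair makes 30:0. The decision must therefore rest on that second regime.

Express both genes from high-copy GPD plasmids in INVSc1 with its native elongase intact, and grow for 72 hours at 30°C in selective glucose medium. Include empty vectors and each single gene, confirm detection of a trace 30:0 spike, and quantify 30:0 apart from the total. With 30:0 present only in the pair, keep these genes and this regime, and proceed to testing reductases.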